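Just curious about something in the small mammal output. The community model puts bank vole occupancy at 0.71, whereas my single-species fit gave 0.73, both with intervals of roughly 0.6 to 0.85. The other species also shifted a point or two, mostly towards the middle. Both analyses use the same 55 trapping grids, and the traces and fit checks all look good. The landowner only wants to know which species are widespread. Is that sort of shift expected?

Yes, that's expected, and nothing here suggests a problem. The community model treats species as coming from a shared distribution, so each estimate is pulled a little towards the community average. This is called shrinkage or partial pooling, and it is strongest for species with the least data. A move from 0.73 to 0.71 is trivial beside an interval of 0.6 to 0.85.

I'd use the community estimates throughout for consistency, and give the landowner a simple list ranked by occupancy. You can tell them that bank voles are widespread, occurring on about seven in ten of the trapping grids.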